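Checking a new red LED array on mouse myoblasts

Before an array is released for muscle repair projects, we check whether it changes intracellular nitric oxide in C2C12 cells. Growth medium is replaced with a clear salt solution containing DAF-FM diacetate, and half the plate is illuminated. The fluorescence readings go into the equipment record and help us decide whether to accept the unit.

1. Add 8 mM sodium pyruvate to the exposure solution. Unfed cells can make a working array look inactive.
2. Do not swap fuels. Succinate can turn a light-induced rise into a fall.
3. First compare pyruvate, no substrate and any proposed alternative, each with foil-covered shams on the same plate. The evidence comes from one retinal line, so myoblasts need checking.
4. Record raw values and 100 × (exposed − sham)/sham per solution, because low baselines exaggerate percentages.
5. If shams are dim and nothing rises, repeat with pyruvate before blaming the array.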